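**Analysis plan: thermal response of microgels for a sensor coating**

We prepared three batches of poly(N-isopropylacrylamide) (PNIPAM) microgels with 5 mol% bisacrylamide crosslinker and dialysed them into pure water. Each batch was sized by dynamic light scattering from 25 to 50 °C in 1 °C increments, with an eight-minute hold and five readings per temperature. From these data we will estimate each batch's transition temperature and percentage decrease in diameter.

We will take both estimates from the existing stepped curves. Slow heating can understate shrinkage when PNIPAM is uncrosslinked, because the speed of passage through the transition then sets a hot size that persists in water. Such samples need a direct temperature jump. Our particles are crosslinked with bisacrylamide, and these networks generally settle to an equilibrium size at each temperature, so the usual programme is appropriate. For each batch, we will average the readings at each temperature, take the steepest decline as the transition, and calculate 100×(1 − diameter at 50 °C/diameter at 25 °C).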